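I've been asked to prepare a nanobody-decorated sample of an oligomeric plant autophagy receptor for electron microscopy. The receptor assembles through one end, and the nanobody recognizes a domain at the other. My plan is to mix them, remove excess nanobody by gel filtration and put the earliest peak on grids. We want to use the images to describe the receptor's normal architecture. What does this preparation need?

It needs an assembly check before any grids, because a remote epitope doesn't guarantee intact oligomers. One nanobody against human p62's UBA domain breaks up assemblies held together by the distant PB1 domain. For this plant receptor, that is only a risk, but our conclusion depends on it.

I'll run receptor with increasing nanobody, plus each alone, and save every fraction for gels. If intact receptor elutes later, without precipitation or proteolysis, I'll look for another binder. If nanobody-bound receptor stays in the early peak, large assemblies survive and I'll make grids.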